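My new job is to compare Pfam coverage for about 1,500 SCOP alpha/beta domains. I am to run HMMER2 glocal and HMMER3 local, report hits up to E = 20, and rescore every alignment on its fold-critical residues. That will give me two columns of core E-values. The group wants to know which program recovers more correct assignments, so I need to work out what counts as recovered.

I can't just count everything under 0.1 in both columns. HMMER3's wrong hits come out of this rescoring looking more significant, and it takes a cutoff some 100 to 1,000 times stricter to let through the same share of them. Recovery at a common threshold would be recovery under two different standards.

What should I hold equal? HMMER2 reports roughly triple the wrong hits, so matching fractions won't match counts. The group cares about mistakes per domain, so I'll allow one wrong hit per ten queries.

I'll set aside 300 domains, search them with the final settings and rescore. Each superfamily gets mapped to every Pfam model belonging to it, and hits outside that set count as wrong. I must look through the strongest of those, since I don't want real relatives pushing my thresholds down. Then I'll tabulate the wrong fraction passing, wrong hits per query and right hits lost across cutoffs.

Each program gets the loosest cutoff that meets my allowance, and I'll compare recovery on the remaining domains at those two values.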